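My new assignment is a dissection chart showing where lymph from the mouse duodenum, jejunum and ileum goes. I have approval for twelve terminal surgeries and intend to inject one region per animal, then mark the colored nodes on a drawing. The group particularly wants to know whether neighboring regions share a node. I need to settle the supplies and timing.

A colored node only tells me about a region if the tracer stays in that region while draining from it. Evans blue and Chicago blue spread extensively along mouse bowel and its lymphatics, so I could mistake their spread for shared drainage.

AMI black Chinese calligraphy ink keeps to the injection area and appears in the node within seconds. Pelikan India ink keeps to the area too, but doesn't visibly reach a node. I'm relying on a descriptive comparison of just two inks, so I'll specify AMI by name and start with it undiluted.

Each mouse gets isoflurane, plus 0.1 mg/kg buprenorphine and 5 mg/kg carprofen under the skin. After shaving and sterilizing, I'll make a midline opening of at most 3 cm and rest the gut on damp cloth, rewetting every 2–5 minutes. Working at 6× with a level, bevel-up 29G needle, I'll place 10 µl subserosally, repeating if no pocket appears.

The one or two nodes that are dark in each 1-minute photograph will go on my chart.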